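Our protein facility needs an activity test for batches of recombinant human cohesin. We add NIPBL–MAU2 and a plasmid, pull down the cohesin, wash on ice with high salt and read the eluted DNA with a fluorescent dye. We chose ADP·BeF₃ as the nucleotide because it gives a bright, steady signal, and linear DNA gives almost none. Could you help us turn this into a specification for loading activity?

What stands out is that your nucleotide blocks hydrolysis and your beads never warm up. Under those conditions, the loader and SMC3 can close around DNA in a gripping intermediate. It keeps circles through cold salt and loses linear DNA, so a batch unable to finish loading could pass your test.

Base the specification on ATP reactions after a warm salt challenge.

1. Run each batch with ATP, with ADP·BeF₃ and without nucleotide.
2. After the cold washes, split the beads into nucleotide-free buffer containing 500–750 mM NaCl. Give one half 60 minutes at 32°C to release the intermediate, and leave the other on ice.
3. Wash cold, rinse in low salt and elute. Calculate 2 × warmed DNA ÷ input, and subtract the matching no-nucleotide value. List the cold result only as salt-resistant entrapment.

The timing comes from fission yeast, so establish your own before setting a threshold. Find when the analog reading stops falling while the ATP reading holds. Also confirm that cohesin stays captured and that cutting releases the remaining plasmid.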